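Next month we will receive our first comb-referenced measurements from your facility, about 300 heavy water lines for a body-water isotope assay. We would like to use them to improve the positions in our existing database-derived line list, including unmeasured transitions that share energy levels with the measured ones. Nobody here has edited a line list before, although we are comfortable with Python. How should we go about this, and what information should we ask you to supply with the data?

Fit energy levels to the measurements, then recalculate positions as upper minus lower energy. This is the MARVEL approach, and it is manageable in SciPy.

1. Ask us for frequencies, statistical and systematic uncertainties, full assignments, blend flags, pressure, temperature and whether positions are extrapolated to zero pressure. Confirm the isotopologue now, because deuterium in body water is almost entirely HDO.
2. Keep your original list untouched, and check the labels in a copy. They may well be fine, but a wrong upper J would make you move a good line to the wrong position. Pair lines with the database's source list by lower-state assignment, wavenumber and intensity. Where upper labels differ, choose the published level matching lower energy plus wavenumber. Then match the measurements by isotopologue and vibrational and rotational labels. Divide MHz by 29979.2458 to get cm⁻¹.
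3. Map which levels the measurements connect, using NetworkX. Expect several disconnected groups, which you can link with published measurements or database positions at their own uncertainties.
4. Solve by least squares with inverse-variance weights, fixing each isotopologue's ground level at zero. Ortho and para D₂O need separate anchors.
5. Update unmeasured lines only where the propagated uncertainty, including covariance, beats the existing one. Sharing just one improved level usually gains little.
6. Check by predicting withheld lines that belong to closed loops, and investigate residuals above three standard deviations. Keep intensities, widths and pressure shifts, and log every change.

If your assay uses only measured lines, direct substitution is enough. Either way, send us your priority transitions now, since a few extra connecting measurements could improve many predictions.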